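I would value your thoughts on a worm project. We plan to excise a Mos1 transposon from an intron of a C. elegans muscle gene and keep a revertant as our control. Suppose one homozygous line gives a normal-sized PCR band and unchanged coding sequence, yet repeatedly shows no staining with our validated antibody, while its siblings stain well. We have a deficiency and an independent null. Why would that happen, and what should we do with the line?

Excision breaks the chromosome, the cell repairs it, and your assays then read only the insertion site and coding sequence. They cannot show that the gene works.

Your pattern is known in Drosophila Minos lines, so it is a possibility to test in worms. Even in flies the explanation is unsettled. In the neurexin allele nrx[313], the defect lies in that gene, but the only identified change, on thinly documented sequencing, is a tiny deletion in conserved intronic DNA. It may remove a regulatory element or merely accompany an undetected rearrangement.

Cross your line to the deficiency and the null, and score staining and movement in the cross progeny beside wild type and null animals. If it complements, suspect a background mutation or staining problem. If it fails, test cDNA rescue. These tests identify the gene, without identifying the causal change. Then sequence the region, including introns, alongside wild type and a normal sibling, and look for rearrangements.

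Keep a confirmed allele even if its sequence looks harmless, and use a sibling with normal protein and movement as your control.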